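An assay overlooks real activity whenever its signal takes more than that activity to produce. Immunologists meet this when they select T cell receptors by whether the cells multiply on contact with a tumour. Some rejected receptors support killing perfectly well, possibly because division needs extra stimulation that the tumour doesn't provide.

Behavioural researchers meet it when rats must wait for a cue. If only premature arrival at the reward counts as impulsive, the more frequent false starts that the animal abandons go unrecorded, and differences between groups can look too small.

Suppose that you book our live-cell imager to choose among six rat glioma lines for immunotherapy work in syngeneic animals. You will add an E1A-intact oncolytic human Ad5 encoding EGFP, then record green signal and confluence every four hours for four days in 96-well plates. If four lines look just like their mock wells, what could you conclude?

Our instrument sees only infections that get far enough to accumulate reporter or slow growth. Those outcomes are your counterparts of T cell division and arrival at the reward. An infection that halts early is invisible, so "two of six" is a minimum for entry, and the other four might include your best immune model. Unlike false starts, which can be recovered from sensor records, the missing events won't be in your files. You need another assay.

Mouse tumour cells can lack EGFP, hexon and killing while making the early protein E1A, raising MHC I and CD80, and responding in vivo. That evidence is narrow, and in rat cells we can only suspect the same. Set up companion plates at 0, 10, 100 and 1,000 PFU per cell, with a permissive human line and an immediately washed carryover control. Blot at 24 and 48 hours, and retain for further testing every line that makes new E1A.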